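A vaccine designer would naturally assume that an antigen carrying a self-assembling peptide must form detectable particles to work. I read that apparently unassembled fusions can still boost antibodies greatly, possibly through weak assembly in tissue. A minimum size would bar them from testing.

My other reading concerned sequencing tumor nuclei. The customary ceiling on mitochondrial RNA, meant to remove preparation damage, also removes cancer cells from regions dying within the patient. Each filter mistakes a common trait of good specimens for a necessary one.

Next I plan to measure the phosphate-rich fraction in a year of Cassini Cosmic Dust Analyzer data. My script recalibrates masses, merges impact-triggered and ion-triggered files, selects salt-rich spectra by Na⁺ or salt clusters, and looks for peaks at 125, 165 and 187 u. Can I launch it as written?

Selection precedes the search, so anything lacking the customary traits disappears unexamined. Na⁺ is my particle requirement, and records triggered by that ion omit it. Clusters rescue chloride and carbonate grains, but phosphate grains lack them and probably get rejected. My fraction could be almost three times too small, judging from limited evidence.

Unlike a mitochondrial ceiling, an unrecorded line offers nothing to loosen. Before launching, I'll add a table of subtype against trigger. If phosphate tracks impact triggering, I'll confine numerator and denominator to that mode, expecting to keep about 36% of the class, and report the merged fraction only as a conservative figure.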